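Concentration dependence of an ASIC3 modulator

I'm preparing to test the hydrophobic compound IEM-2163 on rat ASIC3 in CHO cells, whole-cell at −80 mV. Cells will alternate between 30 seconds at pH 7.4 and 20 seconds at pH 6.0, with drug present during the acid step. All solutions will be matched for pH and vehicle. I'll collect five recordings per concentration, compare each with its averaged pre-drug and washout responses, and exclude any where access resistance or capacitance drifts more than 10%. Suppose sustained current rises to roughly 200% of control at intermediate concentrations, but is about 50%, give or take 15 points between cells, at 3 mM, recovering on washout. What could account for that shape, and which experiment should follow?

The first question is whether five cells at 3 mM could fall below control by chance. Taking 15 points as the standard deviation, the standard error is about 7 points and the 95% confidence interval is roughly 30 to 70% of control. That is well below 100% and far from 200%, so scatter cannot explain the reversal. Bracketing controls and recovery on washout also argue against rundown or cell damage, and pH and vehicle are matched.

A single saturating action would give a curve that rises to a plateau. A curve that rises and then falls below control is most simply explained by two opposing actions with different affinities. At intermediate concentrations, the compound could alter gating so that desensitization is less complete, increasing the sustained current. At higher concentrations, a weaker inhibitory action takes over. If twofold potentiation persists at 3 mM, inhibition must remove about three quarters of the enhanced current to leave 50%.

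That inhibition could be pore block or an allosteric effect, and voltage helps to separate them. A positively charged compound entering the pore from outside should block more strongly at negative potentials, whereas an action on the extracellular domain should depend little on voltage. A blocker that leaves faster than the potentiation decays may also produce a brief rebound current when it is removed.

The likeliest explanation is therefore higher-affinity potentiation of gating overlaid by lower-affinity pore block. Next, test voltage dependence at an intermediate concentration and at 3 mM, from about −120 to +40 mV, normalizing to drug-free responses at each voltage and avoiding the reversal potential. Include rapid drug removal while holding pH at 6.0. Relief of inhibition with depolarization, with potentiation preserved, would support pore block, while unchanged inhibition would favour a second site outside the membrane field.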